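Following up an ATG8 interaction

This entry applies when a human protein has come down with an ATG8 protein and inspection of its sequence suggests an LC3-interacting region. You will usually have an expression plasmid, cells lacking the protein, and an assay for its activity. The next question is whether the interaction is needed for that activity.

1. Clone two FLAG-tagged mutants together: alanines at core positions 0 and +3, and a deletion spanning approximately −1 to +8. Flanking contacts may survive the substitutions. Never delete into folds or localization signals.

2. Compare both with wild type on GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. This is the decisive step, because an alanine mutant can lose LC3B yet retain most partners and normal activity.

3. Include GFP alone for background, endogenous p62 for bait quality, and LC3B F52A/L53A for docking specificity. Extract nuclei for nuclear proteins, which may bind only there.

4. Divide recovery by input and captured bait, since expression varies. Reserve "binding-deficient" for strong, reproducible losses across all wild-type partners, with normal abundance, localization and turnover. Otherwise, redesign.

5. Assay both mutants functionally to learn whether activity follows binding.

6. Check unrelated activities and deplete individual paralogs, because deletions can break other things.

7. Prefer the substitutions whenever they pass the panel. They often suffice, and evidence for the deletion is limited to one protein.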